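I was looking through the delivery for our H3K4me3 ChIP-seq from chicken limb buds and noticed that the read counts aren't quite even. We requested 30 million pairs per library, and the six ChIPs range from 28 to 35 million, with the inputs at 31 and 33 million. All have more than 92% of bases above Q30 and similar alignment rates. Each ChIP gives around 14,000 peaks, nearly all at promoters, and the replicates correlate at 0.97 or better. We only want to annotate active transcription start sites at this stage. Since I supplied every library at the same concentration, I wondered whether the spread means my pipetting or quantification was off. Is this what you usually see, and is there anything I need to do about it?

Yes, that spread is normal, and there is nothing you need to fix. Your libraries run from about 7% below to 17% above the request, which is good pooling. Differences of 10 to 20% are routine even with careful pipetting, because quantification is imprecise and libraries differ slightly in fragment size and clustering efficiency.

Even 28 million pairs is ample for H3K4me3 in chicken. Around 14,000 promoter peaks with such close replicate agreement is what a successful experiment looks like, so you don't need to top up or downsample.

For the annotation, I'd do the following:

- Call each ChIP against its input in paired-end mode (MACS2 with -f BAMPE, -g 1e9 and -q 0.05), and keep peaks found in at least two replicates.
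- Mark an annotated start site as active if it lies within about 1 kb of a retained peak, using the same assembly and chromosome names throughout.
- Scale browser tracks to counts per million so that they are visually comparable.

H3K4me3 identifies the promoter rather than the exact starting base, and it also marks poised developmental genes. If you have limb bud RNA-seq, use it to confirm expression, particularly at strong peaks with no annotated gene, which may be promoters missing from the chicken annotation.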